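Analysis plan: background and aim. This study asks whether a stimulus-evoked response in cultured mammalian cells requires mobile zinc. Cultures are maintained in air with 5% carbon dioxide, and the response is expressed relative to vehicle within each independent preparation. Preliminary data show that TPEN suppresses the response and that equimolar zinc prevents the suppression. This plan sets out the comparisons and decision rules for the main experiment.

Zinc rescue will not count as evidence of metal identity. Oxygen converts TPEN-bound Cu(I) to Cu(II), allowing TPEN to drain even tightly buffered copper. Because zinc loading also blocks this capture, rescue is expected whichever metal matters.

Every preparation will include four concurrent arms: vehicle, TPEN, PSP-2, and PSP-2 preloaded with equimolar Cu(I). PSP-2 enters cells and binds Cu(I) selectively. A viability pilot, including the loaded complex, will set doses. Inductively coupled plasma mass spectrometry will measure copper, zinc, iron and manganese in parallel cultures.

The primary contrasts will be PSP-2 against vehicle and PSP-2 against its loaded form, interpreted as follows.

1. If PSP-2 reproduces the suppression and loading abolishes it, we will report that copper is implicated and that the TPEN effect cannot be assigned to zinc. This would not exclude a zinc contribution.
2. If only TPEN acts despite confirmed copper depletion by PSP-2, we will pursue zinc by imaging or transporter manipulation, keeping manganese and iron as candidates.
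3. If loaded chelator remains active, we will suspect effects unrelated to metal removal.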